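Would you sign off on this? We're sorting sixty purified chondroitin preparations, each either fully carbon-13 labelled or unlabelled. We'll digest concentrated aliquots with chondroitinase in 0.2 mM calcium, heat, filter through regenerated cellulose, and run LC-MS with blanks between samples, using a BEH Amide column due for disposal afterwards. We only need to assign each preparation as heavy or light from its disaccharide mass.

Most people would ask about carryover, but your intervening blanks will reveal that. What made me pause was a buffer component travelling through the cleanup into a column, where repeated doses might spoil the separation. Digests containing calcium are said to do this to BEH Amide, probably through the metal itself. That's why quantitative isomer assays get 2.5 mM EDTA after digestion.

Your column may well lose some resolution too. But that misleads when compounds have the same mass and must be distinguished by retention. Your heavy and light disaccharides differ by 14 Da, and the spectrometer will tell them apart even if every isomer coelutes. No later assay depends on this column, either. Run the plan as written and assign each preparation by mass.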